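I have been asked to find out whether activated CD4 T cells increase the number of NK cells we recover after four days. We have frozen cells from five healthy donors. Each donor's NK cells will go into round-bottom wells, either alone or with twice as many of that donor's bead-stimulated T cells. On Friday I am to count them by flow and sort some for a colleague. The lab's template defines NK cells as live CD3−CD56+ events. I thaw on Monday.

The decision that matters most comes on Monday, because I need an NK identity that survives mixing. NK cells can take up CD3 while touching activated T cells, and may stain dimly for CD4 too. The template could discard anything from a few percent to over a third of them, only in the mixed wells and probably including those that received help.

1. I will label all NK cells with CFSE before plating, controls included, and add T-only wells.
2. At harvest I will separate conjugates with EDTA and pipetting, stain for viability, CD56, CD16, NKp46, CD3 and CD4, and gate live singlets tightly.
3. I will take dye-positive cells, leaving room for divided ones, and confirm their NK markers. If a plate misses labelling, I will use CD56 plus either NKp46 or CD16. CD56 alone admits some T cells, and insisting on CD16 loses some NK cells.
4. Only then will I plot CD3 against CD4, keeping negative and dim events and dropping those as bright as that well's T cells. An NK-only or fluorescence-minus-one boundary would cut too low. Events bright for both lineages are likely conjugates.
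5. I will count every condition this way and report the template's loss for each donor as 1 − (strict count/inclusive count).

For the sort, my starting targets are at least 95–98% of live cells bearing the dye or NK markers, and under about 0.5% T cells or conjugates. I will skip magnetic CD3 depletion and CD5 exclusion, which may lose the same cells.

The evidence is narrow, and CD4 transfer is only inferred. If populations overlap, I will sort the CD3-dim cells, check under the microscope that they are single, and compare their CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little RNA.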